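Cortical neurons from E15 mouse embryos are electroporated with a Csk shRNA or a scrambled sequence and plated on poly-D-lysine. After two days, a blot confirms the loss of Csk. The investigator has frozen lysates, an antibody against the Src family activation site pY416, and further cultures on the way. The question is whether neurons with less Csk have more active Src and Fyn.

Csk acts where adaptors such as Pag1 recruit it, at the plasma membrane. A lysate also contains perinuclear Fyn, which meets little Csk and probably dilutes the response. Its pY416 may therefore barely change, even after normalization to total kinase. Measure the surface-associated pool in fresh cultures.

Label intact neurons with 0.5 mg/mL sulfo-NHS-biotin in PBS for 30 minutes at 4°C, then quench twice with 50 mM glycine. Lyse in buffered 1% Triton X-100 with protease and phosphatase inhibitors. Omit SDS, because the kinases carry no biotin and must stay bound to labeled proteins. Clear the lysate, reserve some as input, and capture the rest on streptavidin beads. Blot the washed pull-down beside its input.

With loaded proportions constant, calculate R = pull-down pY416 / input pY416. Divide each knockdown R by its paired control R and compare these values with one by a one-sample t test. Report both signals as well, since a rising pull-down over steady input supports local activation. Evidence for this approach is narrow, so pilot it first.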